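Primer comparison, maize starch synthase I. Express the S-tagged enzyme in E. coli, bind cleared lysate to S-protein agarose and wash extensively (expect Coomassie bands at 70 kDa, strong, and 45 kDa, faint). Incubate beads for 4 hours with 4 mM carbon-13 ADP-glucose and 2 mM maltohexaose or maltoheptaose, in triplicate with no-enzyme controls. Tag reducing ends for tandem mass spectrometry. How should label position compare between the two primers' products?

Starch synthase transfers glucose from ADP-glucose to the C4 hydroxyl at the acceptor's non-reducing end. One extra residue in the primer may alter the rate, but it does not alter that chemistry. A single addition will convert maltohexaose to a seven-residue product and maltoheptaose to an eight-residue product. With a twofold excess of donor and four hours, some longer products are also likely.

The tag gives each chain a readable orientation. Fragments that retain it (Y ions) should have unlabelled masses until they extend beyond the original primer. Fragments from the opposite end (B and C ions) should carry label from the first residue, gaining 6 Da per added glucose if the donor's glucose is uniformly labelled.

Could the faint 45 kDa band be an E. coli enzyme that changes this pattern? It may simply be a tagged fragment of the synthase, but even a host protein would have to rearrange the chains to put label elsewhere. The obvious candidate for that, amylomaltase, is roughly 80 kDa, and maltodextrin phosphorylase and branching enzyme are also far too large. Host glycogen synthase is closer, at roughly 50 kDa, but it adds to the same non-reducing end. A trace of hydrolase would shorten some chains without moving label within the intact extension products. After affinity capture and extensive washing, this band gives no reason to expect a different label position.

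The no-enzyme controls should contain only unextended primer with natural isotope abundance.

**Both primers should give the same pattern, with carbon-13 confined to the residues added at the non-reducing end.** Counting from the tagged reducing end, the first labelled glucose will be residue 7 with maltohexaose and residue 8 with maltoheptaose. Any further labelled residues will follow consecutively, and the original primer residues will remain unlabelled.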